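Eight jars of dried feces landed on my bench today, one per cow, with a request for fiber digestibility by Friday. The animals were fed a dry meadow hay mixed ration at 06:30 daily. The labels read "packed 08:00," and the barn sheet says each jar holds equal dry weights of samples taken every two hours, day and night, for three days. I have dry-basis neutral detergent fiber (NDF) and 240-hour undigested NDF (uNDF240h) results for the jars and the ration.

My first instinct is to use the standard equation, and here that is right:

Digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]

I would hesitate if these were single grabs, since fecal uNDF240h tends to run low for four hours after morning feeding and high around hour twelve, taking calculated digestibility with it. But each jar covers the whole clock evenly, so that cycle is already averaged. The packing time is irrelevant. I'll calculate one value per cow and report their mean and spread without adjustment.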